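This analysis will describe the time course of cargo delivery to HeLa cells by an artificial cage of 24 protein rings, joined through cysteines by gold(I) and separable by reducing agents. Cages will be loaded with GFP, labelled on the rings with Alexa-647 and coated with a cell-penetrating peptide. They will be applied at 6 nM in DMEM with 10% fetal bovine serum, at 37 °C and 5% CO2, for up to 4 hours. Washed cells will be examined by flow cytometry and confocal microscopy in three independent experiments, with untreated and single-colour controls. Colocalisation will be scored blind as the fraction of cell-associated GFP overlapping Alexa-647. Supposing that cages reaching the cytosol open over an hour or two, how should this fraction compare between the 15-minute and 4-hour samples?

The two samples differ in more than the time available for opening. The later cages have also spent longer in medium, and thiols can compete for their gold bridges. For this to explain a change, a substantial share would have to open outside, and the freed GFP would then have to enter cells. DMEM supplies oxidised cystine, and 10% serum contributes roughly tens of micromolar thiol at most, largely on albumin, compared with millimolar glutathione in the cytosol. Free GFP at nanomolar levels also enters poorly and would mostly wash away. Breakdown in the medium is therefore unlikely to drive the comparison.

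Location differs too. At 15 minutes, most cages should be on the surface or in early endosomes, while by 4 hours many will be in acidic compartments that dim GFP but spare Alexa-647. This produces red-only spots without any opening. Your choice of denominator largely protects you, since invisible GFP drops out of both parts of the fraction. Quenching will give released cytosolic GFP extra weight, but should not create much green-only signal by itself.

Finally, overlap means different things in spots and in diffuse cytosol, where separated rings and GFP can still share pixels. Faint released GFP can also fall below threshold. These effects could shrink the change considerably, but should not reverse it. Free GFP spreads throughout the cell, including the nucleus, whereas the larger rings should enter it less readily and much of the Alexa signal will remain in vesicles.

I would expect the fraction to be high at 15 minutes and lower at 4 hours, with diffuse GFP appearing away from Alexa-positive spots. It should stay well above zero because fresh cages keep arriving and many remain in endosomes, so the fall may be modest if escape is inefficient. Use fixed thresholds and include the nucleus, and do not read the decrease as the percentage of cages opened.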